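A hasty reader takes a normal-sized PCR product to mean that a fly gene is unharmed after a transposon has jumped out. Yet such a line can lack detectable protein, possibly through a small regulatory lesion some distance away. Sorting by product size throws that mutant out.

Likewise, DNA extracted from phenolic-rich roots with a soil kit can fail absorbance purity standards and still amplify well, because what absorbs ultraviolet light need not inhibit polymerase. Both screens demand a trait that some real positives lack.

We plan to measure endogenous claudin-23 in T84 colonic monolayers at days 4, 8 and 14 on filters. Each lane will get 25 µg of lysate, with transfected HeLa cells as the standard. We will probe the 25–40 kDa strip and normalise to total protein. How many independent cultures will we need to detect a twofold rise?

Replication depends on what gets measured, and here a size window decides that in advance. A window fitted to familiar examples drops any real ones that fall outside it.

| Case | Requirement | Real positive lost |
|---|---|---|
| Flies | Altered PCR size | Mutant with a subtle lesion |
| Roots | Good purity ratios | Impure but usable DNA |
| Blot | Same mass as the standard | Native protein running elsewhere |

Claudin-23 runs near 32 kDa in transfected HeLa cells but near 130 kDa in T84, probably as an oligomer that survives SDS. Extra cultures would only measure background more precisely, and a real rise could be missed.

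The transfected standard cannot locate the native band, and the high position rests on one antibody, so run a pilot first. Resolve 15–250 kDa and image the uncut membrane. Compare a non-silencing control with two independent knockdowns, all at day 14, and accept bands that fall with depletion, whatever their mass. Then calculate your replicate number from the culture-to-culture variation of those bands.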